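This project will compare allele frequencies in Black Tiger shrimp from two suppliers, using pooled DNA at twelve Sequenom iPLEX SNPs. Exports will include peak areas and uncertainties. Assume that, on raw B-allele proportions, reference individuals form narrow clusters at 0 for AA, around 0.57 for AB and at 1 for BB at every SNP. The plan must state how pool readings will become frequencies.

Apply the standard heterozygote correction to the raw areas. Subtracting uncertainties and calibrating on three genotype means address homozygotes that scatter or sit away from the endpoints, as can happen in these shrimp. Here they already cluster narrowly at 0 and 1, leaving only the unequal allele signal seen in heterozygotes.

For each SNP, we will calculate k as the mean of area_B/area_A among reference heterozygotes. Uncertainties will serve for quality control. We will estimate each pool's frequency as area_B/(area_B + k × area_A) and compare the suppliers on those values.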